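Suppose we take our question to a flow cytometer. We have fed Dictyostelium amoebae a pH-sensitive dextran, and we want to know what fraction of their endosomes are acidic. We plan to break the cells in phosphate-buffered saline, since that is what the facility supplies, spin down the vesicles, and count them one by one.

These vesicles can clump and lose acidity above roughly 25 mM monovalent ions. Saline is far beyond that, so you might be counting neutralized clusters, and ATP may not bring the acidity back. Protect it from the moment of lysis. Use low-salt buffer with 210 mM sucrose and 20 mM HEPES, adjusted to pH 7.3 with Tris, and keep your sample in it. Work cold and measure promptly. Laboratories disagree about this effect, so vary the salt at fixed osmolarity and check pH and clumping yourselves.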